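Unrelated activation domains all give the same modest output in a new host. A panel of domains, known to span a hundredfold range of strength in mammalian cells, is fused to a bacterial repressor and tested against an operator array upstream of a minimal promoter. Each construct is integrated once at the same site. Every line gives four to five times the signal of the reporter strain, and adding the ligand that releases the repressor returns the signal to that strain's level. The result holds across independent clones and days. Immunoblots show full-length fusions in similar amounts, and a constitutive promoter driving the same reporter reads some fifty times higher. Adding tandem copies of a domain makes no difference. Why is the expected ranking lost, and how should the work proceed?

My best bet is that the domains contribute almost nothing in this host, and the signal comes from the repressor itself. TetR alone can drive a reporter in Plasmodium berghei, though the mechanism is unknown and the effect may be negligible elsewhere. Ligand releases the whole fusion, so reversal shows that binding is required, but doesn't show that the domains are working.

The other serious possibility is that every domain reaches a low ceiling set by the minimal promoter. The constitutive control excludes detector saturation, but leaves this open.

Integrate three controls once at the same site and check for similar expression: the unfused repressor, a fusion to an inactive domain mutant, and a fusion to a strong activation domain from the host or a close relative. The unfused repressor is the essential negative, since a sequence inactive in one species may activate in another.

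- If the unfused repressor also gives four- to fivefold, treat that as baseline and report no detectable contribution from the domains. If the native domain exceeds it, the panel probably engages host coactivators poorly, so build a host-derived panel or screen host protein fragments.
- If the unfused repressor stays at background, the domains probably work but the output is capped. Titrate in ligand or reduce operator number to see whether a ranking emerges, then change the core promoter to gain range.
- If even the native domain cannot beat the unfused repressor, try two or three core promoters from strongly inducible host genes, and vary the operator spacing. Fall back on another integration site or DNA-binding domain.

Hold off on ranking more domains until a positive control clearly beats the repressor alone, then score each by its excess over that baseline.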